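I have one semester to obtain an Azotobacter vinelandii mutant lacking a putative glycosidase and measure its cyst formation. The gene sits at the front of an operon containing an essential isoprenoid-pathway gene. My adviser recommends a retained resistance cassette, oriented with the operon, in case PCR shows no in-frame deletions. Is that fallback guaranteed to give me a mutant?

No, but build it anyway. A dispensable gene upstream of essential ones can take a co-oriented cassette when it won't yield an in-frame deletion. That is known from a single Pseudomonas aeruginosa locus, through benchwork that wasn't a systematic comparison. In Azotobacter, assume that the same obstacle is possible, and don't read a missing deletion as essentiality.

Make the two constructs together to protect your semester. For the replacement, put aacC1 between flanks of about 0.5 kb in a sacB vector. Resolve both sets of integrants without gentamicin, using counterselection conditions suited to your organism, and examine roughly 50 segregants per design by PCR. If you find an in-frame mutant, check the isoprenoid gene's expression and proceed with it.

Otherwise, try for the replacement. Keeping gentamicin in that counterselection and using a promoter-bearing cassette without a terminator are reasonable, though unproven, precautions. Verify the allele and loss of the vector marker, then run your cyst assay on the parent, the mutant, and the mutant complemented with the glycosidase gene alone.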